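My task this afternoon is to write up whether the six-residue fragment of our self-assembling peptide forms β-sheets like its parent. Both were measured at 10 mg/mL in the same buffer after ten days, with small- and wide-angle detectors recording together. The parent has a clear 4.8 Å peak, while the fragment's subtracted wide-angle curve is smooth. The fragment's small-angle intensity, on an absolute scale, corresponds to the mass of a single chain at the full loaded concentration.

A 4.8 Å peak arises when many hydrogen-bonded strands repeat regularly within an assembly. It can disappear because the assembly is gone, or because fibrils adopt a lattice that gives no reflection at that spacing. In the second case, a peak near 6 Å may appear, possibly from stacked sheets, and I would need matched infrared spectra and imaging before saying anything about lost β-structure.

That explanation requires fibrils, however, and fibrils scatter strongly at small angles. My fragment scatters as single chains, and those chains account for the material loaded. The measurement came from the same sample at the same moment, so differences in age or preparation cannot be hiding anything. There is no appreciable assembly here whose packing could suppress a reflection.

The ordinary reading therefore holds. I will plot the two subtracted curves together, mark the parent's strand spacing using d = 2π/q, and report that the fragment remains monomeric and forms no detectable β-sheet assemblies at 10 mg/mL in this buffer after ten days.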